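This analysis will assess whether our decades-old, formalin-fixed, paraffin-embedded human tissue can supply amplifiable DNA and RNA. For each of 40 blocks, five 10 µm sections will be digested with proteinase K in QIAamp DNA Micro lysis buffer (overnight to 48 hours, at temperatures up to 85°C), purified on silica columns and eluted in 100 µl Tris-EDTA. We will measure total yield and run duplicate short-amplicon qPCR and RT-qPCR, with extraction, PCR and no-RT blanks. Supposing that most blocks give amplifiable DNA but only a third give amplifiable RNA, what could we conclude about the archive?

A negative result reflects both the block and the extraction. Heat helps reverse formalin cross-links, but also breaks nucleic acids. DNA is relatively tolerant, and its amplification from most blocks shows that enough survived. RNA hydrolyses much faster because of its 2′-hydroxyl group. Fixed-tissue RNA protocols typically limit heating near 80°C to about 15 minutes, whereas overnight to 48 hours at 75–85°C is roughly 50–200 times longer. That could readily push already fragmented RNA below even a short amplicon's length. Digestion mostly near 56°C would be much less damaging.

The DNA kit's binding conditions are also not optimized for short RNA, which may add losses. Neither blanks nor total yield would distinguish these effects from decay in storage.

The archive could be said to supply short amplifiable DNA from most blocks and RNA from at least a third, provided the no-RT controls are negative. The other two thirds could not be declared unusable for RNA, since prolonged hot digestion would probably cause some of those failures. Establishing how many requires re-extracting adjacent sections with a dedicated fixed-tissue RNA method, using brief heating and DNase, and passing a known RNA-positive block through both procedures.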